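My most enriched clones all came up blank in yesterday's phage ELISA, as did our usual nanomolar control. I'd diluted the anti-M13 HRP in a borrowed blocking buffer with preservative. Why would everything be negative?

My bet is sodium azide in the borrowed buffer. It's a common preservative that inhibits HRP, and your blank control points to a failed assay, so don't discard the clones.

Check the label, then dilute the conjugate in borrowed and fresh azide-free buffers and mix about 10 µL of each with 100 µL of TMB.

- If only the fresh dilution turns strongly blue, the buffer is responsible. Discard yesterday's dilution and remake it from stock in PBS with 0.05% Tween 20 and 1 to 2% BSA.
- If neither turns blue, the TMB or conjugate stock has failed. Test the TMB with another HRP reagent to see which needs replacing.
- If both turn equally blue, suspect the target coating or a missed step, and recoat with a fresh aliquot.

Repeat the ELISA with azide-free buffers, including your usual control and a well coated directly with phage, which checks detection independently of target binding.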